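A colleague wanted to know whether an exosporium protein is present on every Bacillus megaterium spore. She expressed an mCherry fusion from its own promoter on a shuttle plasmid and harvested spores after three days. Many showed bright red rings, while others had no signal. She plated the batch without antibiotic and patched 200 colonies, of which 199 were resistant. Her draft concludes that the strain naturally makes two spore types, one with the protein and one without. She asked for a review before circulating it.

The conclusion is premature, because plasmid-borne fusions can themselves leave a substantial share of spores dark despite more than 99% retention. Her patching argues against simple marker loss, but it does not show that each mother cell made the fusion and assembled it onto the spore. Uneven copy number or partitioning might contribute, although the cause is unsettled.

The decisive step is to integrate the same fusion in single copy at a neutral site, such as the amylase gene, keeping its native promoter and ribosome binding site. Such strains tend to be dimmer but label over nine spores in ten. The evidence covers exosporium proteins in just one species, so she should compare her two strains directly.

For each, she should choose a few hundred spores in brightfield and only then score red signal against untagged spores. She should report the labeled proportion p with standard error sqrt(p(1 − p)/n), where n is the number scored, and repeat with independent preparations. If the dark class largely disappears, it came from the plasmid system. If it persists, imaging sporulating cells can separate absent expression from failed assembly or later loss.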